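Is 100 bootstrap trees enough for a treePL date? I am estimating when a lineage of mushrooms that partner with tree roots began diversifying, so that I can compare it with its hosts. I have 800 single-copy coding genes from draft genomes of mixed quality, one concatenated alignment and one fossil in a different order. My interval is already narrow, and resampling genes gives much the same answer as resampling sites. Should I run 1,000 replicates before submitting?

Spend that computing time on different alignments and filters. Both of your resampling schemes reuse the same processed sequences, so their agreement says nothing about processing. Your date roughly scales with crown depth divided by calibrated node depth. Realigning distant outgroups or dropping poor genomes can move that ratio far beyond your interval, even with an unchanged backbone.

Make at least two alignments, including a codon-aware one. From each, build sets of genomes having, for example, 15%, 50% and 80% or more of the genes, always keeping those that define your two nodes. With the calibration fixed, repeat branch length estimation, smoothing cross-validation and bootstrap dating on all six.

Trace any conflicting intervals by checking depth ratios, outgroup alignments and long terminal branches, then changing one thing at a time on a common set of genomes. Try other calibration ages and clock models on your best, oldest and youngest versions.

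Publish all the estimates, and compare the hosts against the full sensitivity range. I cannot say how wide it will be for mushrooms, which is why you need the runs.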